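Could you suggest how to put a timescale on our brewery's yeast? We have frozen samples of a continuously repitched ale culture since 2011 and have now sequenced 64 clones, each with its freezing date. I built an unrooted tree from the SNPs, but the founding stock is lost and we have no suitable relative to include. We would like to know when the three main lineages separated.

Use a program that estimates the root and the dates together: BactDating, treedater or LSD, with root search switched on.

The tempting alternative is TreeTime, or rtt followed by node.dating. Both root by regressing root-to-tip distance on date, treating related clones as independent. A misplaced root then forces branch durations that disagree with their substitution counts. Even with a perfect clock, expect one or two such analyses in five to fail model checks, compared with about one in twenty or fewer for joint fits. That guidance comes from a narrow range of simulated conditions, so test your own tree.

1. Plot distance against freezing date only to explore temporal signal. A high R² cannot confirm the root.
2. Convert per-site branch lengths to substitutions by multiplying by the number of sites analysed.
3. Run `bactdate(tree, dates, model="poisson", updateRoot=TRUE)`.
4. Apply DiagnoDating's posterior predictive and residual checks, using posterior trees for the residuals.
5. If either fails, examine extreme branches and consider recombination, uneven rates, population structure or weak signal before quoting the split dates.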